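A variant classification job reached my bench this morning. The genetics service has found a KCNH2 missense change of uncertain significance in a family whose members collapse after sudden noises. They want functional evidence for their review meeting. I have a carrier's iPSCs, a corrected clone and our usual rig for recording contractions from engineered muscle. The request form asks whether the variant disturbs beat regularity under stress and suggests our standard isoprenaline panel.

My worry is that I could make a harmful variant look benign. KCNH2 changes can leave sympathetic neurons overactive, and a bath agonist skips their firing, local release and co-transmitters. Isoprenaline can steady tissue that its own nerves would unsettle. Above all, I need neurons carrying the variant, which means about twelve weeks.

1. I'll embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate. Days 0–5 require 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT.

2. I'll add 100 nM retinoic acid on days 3–10, 10 ng/mL BMP4 on days 3–15, 10 ng/mL FGF2 on days 10–15, 5 ng/mL TGFβ1 on days 10–28 and 2.5 µM DAPT on days 15–28, then confirm PHOX2B, TH and DBH.

3. Each day-40 organoid goes between the arms of a four-week ring of 80% cardiomyocytes and 20% fibroblasts, for six weeks in equal parts neural and cardiac media. I need all-corrected tissues, all-variant tissues and corrected muscle with variant neurons. About a third may not respond, so I'll cast extras and report nonresponders.

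4. I'll titrate calcium to half-maximal contraction, record baseline, and add 100 nM atropine to block the cholinergic neurons' effects. Then 30 µM nicotine goes in while I record.

5. The effect can be brief, so I'll compare the standard deviation of interbeat intervals in the first 30 seconds with baseline and across genotypes, checking traces for extra beats. Corrected tissues should accelerate, and propranolol should reverse that.

6. Separately, I'll test 1 µM isoprenaline, 1 µM propranolol pretreatment, and 50 µM mexiletine before repeat nicotine. Irregularity despite propranolol can still be neuronal. Mexiletine may suppress it, but affects both cell types and exceeds clinical levels here.

7. Neuron-free variant rings will check for direct nicotine effects, repeat nicotine without mexiletine for desensitization, and voltage recordings for afterdepolarizations.

I'll tell the service that experience covers very few variants in one background, so this assay cannot settle classification alone.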